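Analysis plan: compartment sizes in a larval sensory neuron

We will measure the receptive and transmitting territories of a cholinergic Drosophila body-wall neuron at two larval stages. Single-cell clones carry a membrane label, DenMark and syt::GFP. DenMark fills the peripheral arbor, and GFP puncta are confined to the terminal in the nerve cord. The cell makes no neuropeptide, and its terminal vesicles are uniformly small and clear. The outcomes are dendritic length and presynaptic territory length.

We will assign polarity directly from the two markers. A lack of syt::GFP can mislead in peptidergic neurons, where the reporter may follow dense-core vesicles and overlook a separate population of clear vesicles. This neuron has no peptide pool for it to follow. The terminal puncta therefore show that it detects the relevant vesicle type, and they serve as a valid internal control. A second vesicle reporter, peptide staining and electron microscopy are not needed.

1. We will trace each clone in the membrane channel, using coded file names.
2. We will subtract local background and apply the same threshold rule to every stack.
3. We will classify the DenMark-rich arbor without GFP puncta as dendritic, and the punctate central terminal as presynaptic.
4. We will exclude dim, even GFP along the axon shaft as probable transport.
5. We will sum branch lengths within each compartment, average the cells within each larva, and report the difference between stages with a confidence interval, treating larvae as the independent units.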